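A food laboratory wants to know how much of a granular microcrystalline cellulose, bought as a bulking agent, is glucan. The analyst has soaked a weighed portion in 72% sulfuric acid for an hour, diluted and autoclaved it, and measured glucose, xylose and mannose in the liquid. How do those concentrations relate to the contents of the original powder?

Only dissolved material yields measurable sugar. Apparent glucan therefore equals true glucan multiplied by the fraction hydrolysed, after correction for degradation. Coarse agglomerates can keep that fraction well below one after an hour, even at ordinary crystallinity. To raise it, ball-mill, dry and swell for four hours at room temperature. Because this timing is thinly supported, verify against one-hour tubes that glucose increases while xylose and mannose persist. Calculate the glucan fraction as 0.90 × glucose mass ÷ (dry mass × fractional standard recovery). Report any mass that the summed polymers leave unexplained, possibly several percent.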